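A negative PCR test on a sheep's nasal swab looks like evidence of an uninfected animal. Dilute the same DNA extract tenfold, however, and a respiratory mycoplasma may appear. Something in the extract, possibly the abundant background DNA, holds the reaction back.

Assays of DNA repair can be equally perverse. Purified enzyme works well, yet adding more crude nuclear extract gives less activity, probably because other proteins smother the DNA awaiting repair. Each sample brings along its own obstacle to being detected.

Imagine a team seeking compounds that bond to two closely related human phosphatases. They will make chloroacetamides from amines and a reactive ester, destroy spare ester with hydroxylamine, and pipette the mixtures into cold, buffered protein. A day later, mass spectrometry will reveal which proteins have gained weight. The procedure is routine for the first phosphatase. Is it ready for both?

These compounds have company as well. Like the unwanted material in those extracts, hydroxylamine enters the assay. Among another enzyme family, the deubiquitinases, it makes some proteins' signals fade, probably by destabilising them, while a near relative is unaffected. The second phosphatase might fade too, taking its hits with it. Dilution is no easy escape, since it also dilutes the compounds.

The team should first compare each protein's absolute signal after a full incubation with solvent, hydroxylamine, and amine-free mixtures with and without it. A sensitive protein should be screened without hydroxylamine, if the surviving ester leaves it mostly unmodified. That screen needs reagent-only controls, rejection of compounds that attach more than once, and confirmation with purified hits.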